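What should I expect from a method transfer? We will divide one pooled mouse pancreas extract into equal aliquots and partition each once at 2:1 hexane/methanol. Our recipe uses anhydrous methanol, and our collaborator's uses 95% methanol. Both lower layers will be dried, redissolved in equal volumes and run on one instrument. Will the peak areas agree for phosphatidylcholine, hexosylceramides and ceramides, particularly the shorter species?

Variation between animals would ordinarily be the first worry, but a single pool removes it. What matters is that each recipe draws its own boundary between sample and waste. Components near such a boundary can be lost heavily while the rest are untouched. In bacterial sequencing, rejecting reads from a second gene that the primers also amplify shrinks the apparent abundance of species that mainly yield that gene, while sparing the counts of others.

Here the rejected material is the hexane, and the vulnerable group is the ceramides. Water probably makes the lower layer a poorer solvent for them by reducing the hexane dissolved in it. Good phosphatidylcholine agreement could thus persuade you that the methods are interchangeable when they are not.

Expect your collaborator's ceramide peaks to be a little under half of yours, with no systematic advantage for shorter species. Phosphatidylcholine and hexosylceramides should be similar or slightly higher with their recipe, while yours will carry over noticeable fat.

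I would have both laboratories adopt 2% water, using 1 mL of that methanol to 2 mL of hexane. This removes most triglycerides and cholesteryl esters at a cost of about a quarter of your present ceramide signal. For real samples, add the same deuterated ceramide before extraction at both sites.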